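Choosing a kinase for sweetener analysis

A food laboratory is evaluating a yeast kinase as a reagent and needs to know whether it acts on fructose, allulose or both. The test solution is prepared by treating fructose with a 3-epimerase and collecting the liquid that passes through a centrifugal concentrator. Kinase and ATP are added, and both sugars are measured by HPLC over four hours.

Most analysts would begin by scoring each declining sugar as a substrate. That reading assumes that the sugars can no longer interconvert. If some epimerase passes the membrane, however, a kinase specific for fructose will also exhaust the allulose, which is converted back as fructose is withdrawn.

Little enzyme is needed. Below saturation, the half-life of the indirectly consumed sugar can be as short as 0.69/((kcat/Km) × [epimerase]). An epimerase with a kcat/Km of 1,000 per molar per second, present at 100 nM, would give about two hours. Of the following steps, the first and third deserve most care.

1. Add fresh fructose to a portion of filtrate without kinase, and watch for new allulose for four hours under assay conditions. Do this whatever the membrane's rating. Unsupplemented filtrate is uninformative because it is already at equilibrium.

2. If allulose forms, eliminate the activity by another means, such as affinity capture, then check sugar recovery and repeat the test. In a separate kinase reaction, restore some epimerase. A sugar that now disappears faster is probably consumed indirectly.

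3. Identify the sugar phosphates throughout the reaction, starting in the first minutes. Two substrates should normally give two products. A single product suggests interconversion, unless the products coelute or the reaction erases their stereochemical difference. Product that continues to rise after its apparent precursor has gone also suggests replenishment.

4. Assay untreated fructose and pure allulose separately to assign each product.

5. Confirm that sugar loss agrees with sugar phosphate and ADP formation, relative to a blank without kinase.

Carryover has been inferred from reaction behaviour in one sugar-nucleotide system, and its frequency elsewhere is unknown. Depletion with matching products is valid evidence when the filtrate is inactive and neither the conditions nor the kinase preparation interconverts the sugars. While interconversion remains possible, report only that at least one sugar is accepted.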